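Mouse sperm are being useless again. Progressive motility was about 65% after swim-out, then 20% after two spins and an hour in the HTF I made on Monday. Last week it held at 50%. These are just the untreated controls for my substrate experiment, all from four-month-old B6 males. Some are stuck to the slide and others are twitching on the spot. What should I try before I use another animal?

I'd suspect the HTF first, then spin damage.

1. Check the BSA, since sticking suggests too little. Make fresh HTF with 4 mg/mL BSA added on the day, confirming that glucose, pyruvate and lactate went in.
2. Measure the pH of Monday's batch after gassing, aiming for 7.3 to 7.4. Bicarbonate medium turns alkaline in air, so equilibrate overnight in 5% CO2 and use HEPES-buffered HTF for bench work.
3. Spin gently, around 300 g for five minutes, and only once if substrate carryover allows. Resuspend with wide-bore tips.
4. Score at 37°C in chambers about 100 µm deep, because shallow preparations trap mouse sperm.

Then use spare epididymides from a colleague's scheduled cull to compare old and fresh HTF, spun and unspun, at zero and 60 minutes.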